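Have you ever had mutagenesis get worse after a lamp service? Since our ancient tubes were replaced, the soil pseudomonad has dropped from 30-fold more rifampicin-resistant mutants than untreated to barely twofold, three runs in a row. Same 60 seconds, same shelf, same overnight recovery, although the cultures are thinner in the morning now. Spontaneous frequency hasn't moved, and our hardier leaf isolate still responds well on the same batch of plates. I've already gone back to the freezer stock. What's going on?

My best bet is that you're now overdosing the pseudomonad. New tubes can be several times brighter than ancient ones, so the same 60 seconds delivers much more UV. The thinner cultures fit, as does the hardier isolate still responding, since a dose that suits a tolerant strain can hide a strong response in a sensitive one. The likely reason is that few induced mutants survive very heavy killing, and the culture may regrow largely from cells that were shielded in clumps or at the dish edge, which have close to the spontaneous frequency.

The quickest test is one exposure series of 0, 2, 5, 10, 20, 30 and 60 seconds. Plate for survival immediately, then recover each sample and plate for mutants and total counts as usual. Warm the lamp up for 15 minutes, time exposures with a shutter, and keep everything dark afterwards to prevent photoreactivation. The results should separate the possibilities:

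- If survival at 60 seconds is tiny and the mutants return at shorter exposures, it's overdose. Use the time that gives the best induction, as there's no fixed survival level to aim for. If that's under ten seconds, move the shelf further away so that timing errors matter less.
- If survival is reasonable but the cultures are still thin, recovery may now be too short for resistance to be expressed. Compare your usual overnight with 24 and 48 hours, letting treated cultures reach the control's density.
- If there's little killing even at 60 seconds, check the tube markings against the old specification. A different wavelength is possible, though much less likely while the leaf isolate still responds.

Use a thin, well-dispersed suspension in buffer, about 10⁸ cells/ml and 1 to 2 mm deep, swirled with the lid off. If the shortest exposure still kills heavily or gives the strongest response, go lower, since a sensitive pseudomonad may need only a few J/m². If no exposure restores the response, try the same suspension under a neighbour's calibrated lamp, again starting low, to separate a lamp problem from a culture problem.

Once it works, borrow a 254 nm radiometer and record the dose in J/m². New tubes lose output fastest early on, so recheck after about 100 hours of use.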